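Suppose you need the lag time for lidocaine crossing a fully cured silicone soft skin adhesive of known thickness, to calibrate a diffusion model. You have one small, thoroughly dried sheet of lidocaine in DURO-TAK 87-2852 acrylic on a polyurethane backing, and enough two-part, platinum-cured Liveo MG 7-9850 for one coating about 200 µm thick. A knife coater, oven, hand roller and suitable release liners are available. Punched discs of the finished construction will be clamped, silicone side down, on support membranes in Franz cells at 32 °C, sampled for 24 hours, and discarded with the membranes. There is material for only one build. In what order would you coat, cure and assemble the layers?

A lag time describes drug entering an initially empty layer, so I need the silicone to be fully cured, of known thickness and free of lidocaine when the clock starts.

Coating straight onto the acrylic would give good contact, but lidocaine is a tertiary amine and could inhibit the platinum catalyst. Drying the sheet removes solvent without removing that risk. Even if the cure succeeded, the oven would drive drug into the silicone. That points to curing it separately.

Laminating afterwards has its own catch, because diffusion starts on contact, even at room temperature. The ideal lag is thickness squared divided by six times the diffusivity. For 200 µm and an assumed diffusivity of 10⁻⁷ cm² per second, that is about eleven minutes. A laminate left overnight, or even while I set up the cells, could be substantially loaded already. The layers therefore have to meet at the last moment, one disc at a time.

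Would such a fresh bond hold? Silicone gel may anchor poorly to acrylic, but these discs stay clamped and are never peeled off, so I see no need for a primer or dwell time. Trapped air should yield to light rolling. Transport through the acrylic and support may affect the curve, but that belongs in the model and doesn't change the assembly order.

I would mix the silicone, coat it onto release liner, oven cure it completely, cool it and measure its thickness. I would then punch silicone and acrylic discs separately and transfer the silicone onto the support membranes. With each cell ready at 32 °C, I would remove the liners, lightly roll the acrylic onto the silicone and clamp immediately, counting first contact as time zero. My one precaution would be to sample every few minutes through the first hour, since the lag may be short. I am confident in this order, though much less sure of the lag's size.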